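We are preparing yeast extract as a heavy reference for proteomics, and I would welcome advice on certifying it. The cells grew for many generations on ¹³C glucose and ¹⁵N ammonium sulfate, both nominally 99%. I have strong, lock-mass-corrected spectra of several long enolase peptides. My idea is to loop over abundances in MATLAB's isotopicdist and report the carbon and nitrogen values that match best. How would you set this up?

Build your loop around js-emass or another direct centroid calculator. At such high enrichment, changing only the abundances can leave isotopicdist's peptide masses more than 5 ppm wrong, which looks like instrument error. Telling the two labels apart takes 1 ppm. The problem has not been widely characterized, so check for yourself that full labeling adds 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass. Then scale both patterns to 100, match within 1 ppm, count missing observed peaks as zero, and choose the abundances with the smallest root-mean-square difference.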